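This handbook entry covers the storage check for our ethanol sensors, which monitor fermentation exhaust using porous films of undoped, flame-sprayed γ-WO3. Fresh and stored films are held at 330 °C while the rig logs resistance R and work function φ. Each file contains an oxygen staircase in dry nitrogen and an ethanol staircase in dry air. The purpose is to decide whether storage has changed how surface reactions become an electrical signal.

1. Graph each signal against oxygen. Even without moisture, these films can give a non-monotonic R–φ relation, perhaps from oxygen adsorbing as molecules.
2. Calibrate band bending from that staircase only when both signals increase reversibly and ln R versus φ is straight. Leave failures unfitted, since their slopes depend on point selection.
3. Separately fit ethanol to ln(R/R_air) = Δφ/(mkT), using kT = 52 meV, because constant-oxygen data can remain log-linear. Inspect residuals, as the sparse evidence concerns acetone.
4. Compare films by their ethanol m, which better reflects transduction, though it may include dipole contributions.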